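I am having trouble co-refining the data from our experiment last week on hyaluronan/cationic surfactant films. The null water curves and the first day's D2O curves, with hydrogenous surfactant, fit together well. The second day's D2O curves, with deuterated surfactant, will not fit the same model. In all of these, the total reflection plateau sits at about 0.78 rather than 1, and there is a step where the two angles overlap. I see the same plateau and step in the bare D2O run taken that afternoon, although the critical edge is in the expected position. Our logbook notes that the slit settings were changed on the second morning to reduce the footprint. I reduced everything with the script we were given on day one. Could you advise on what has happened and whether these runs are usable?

The runs are very probably usable. Most likely, the script is dividing day two's data by direct beams measured with day one's slits. Narrower slits pass fewer neutrons, which lowers the plateau, and a different loss at each angle produces the step. Bare D2O showing the same fault points away from your films, and the correct critical edge indicates that the Q scale and subphase are fine.

Compare the slit openings and attenuators in the headers of the reflection and direct beam files, then take the first option available:

- If matching direct beams were recorded, reduce again with those for each angle.
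- If not, ask your local contact to measure them with day two's settings, which is quick provided the instrument is otherwise unchanged.
- Failing that, fit the afternoon's bare D2O separately at each angle, with about 2.8 Å roughness, and apply those scale factors before stitching. Check that the ratio of data to model is flat, and use a wavelength-dependent correction if it is not.

Avoid simply dividing the stitched curves by 0.78, as the step would remain and bias the thicknesses. If the direct beams already match, check for hard-coded attenuator or stitching factors, then sample height.

Process the bare D2O first, looking for a plateau at 1 and a smooth overlap. Then co-refine, updating the resolution for the narrower slits.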